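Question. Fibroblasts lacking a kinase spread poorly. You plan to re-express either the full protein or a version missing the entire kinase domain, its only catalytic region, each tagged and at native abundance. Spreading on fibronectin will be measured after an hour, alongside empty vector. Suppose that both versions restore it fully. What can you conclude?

Model answer. Overexpression artifacts would be the first concern, but both proteins are at native abundance.

The design treats a disabled component as contributing nothing, which misleads when some function survives and a little is enough. Bacterial plasmids presumed silent without their dedicated polymerase can still make protein, possibly through the host's polymerase. Likewise, "kinase-dead" LKB1 K78I reportedly retains about 10% activity, which probably explains its rescue of transcription, so testing independence there takes an inactive allele such as D194A.

That trap requires an active site. This construct has none, so no weak catalysis by it can explain the rescue. The ordinary reading stands: the remaining regions support spreading, and this protein's kinase activity is dispensable for it under these conditions.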